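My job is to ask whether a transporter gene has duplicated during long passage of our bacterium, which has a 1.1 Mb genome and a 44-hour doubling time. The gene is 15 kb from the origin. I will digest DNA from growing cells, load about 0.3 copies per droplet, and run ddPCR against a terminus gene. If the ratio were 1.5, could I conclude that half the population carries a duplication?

Saturated droplets are the usual worry, but this loading leaves about three quarters of them negative.

What bothers me is the baseline of 1, which I could defend only by taking a fork speed from other species. A rule carries its original subjects' properties into every prediction. CT software designed around iodine overcorrects calcium, for instance, because it assumes that calcium's signal changes as much with body size.

Assuming fast forks, I would predict almost no half-copied chromosomes, underestimate the normal surplus of origin DNA, and announce a duplication that might not exist.

Even with a 44-hour doubling time, a single locus near the origin can read 1.3–1.7 against the terminus, probably because replication is also slow. So 1.5 would not establish duplication. I will measure the transporter against a single-copy gene within about 10 kb, outside the suspected repeat. I will also run both ratios on replicate cultures of the unpassaged wild type, harvested at the same stage. Only a reproducible excess over those controls would justify sequencing for a duplication.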